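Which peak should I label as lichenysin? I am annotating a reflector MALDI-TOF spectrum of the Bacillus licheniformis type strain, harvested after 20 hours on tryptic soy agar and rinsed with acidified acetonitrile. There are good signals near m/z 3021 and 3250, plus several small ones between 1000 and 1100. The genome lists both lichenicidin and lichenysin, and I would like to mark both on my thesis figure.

Label none as lichenysin unless fragmentation matches a known producer extracted alongside. This type strain can make lichenicidin, which fits your two heavier peaks, while showing no lichenysin despite having its genes. Try other media and times from 8 to 72 hours, examining both rinses and supernatants. Fractions differ: the related pumilacidins mostly stay on cells, while supernatants often show bacillibactin. If the producer works, protein fingerprinting confirms your strain, and lichenysin remains missing throughout, let your caption say it was undetected under those conditions. Trace amounts remain possible.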